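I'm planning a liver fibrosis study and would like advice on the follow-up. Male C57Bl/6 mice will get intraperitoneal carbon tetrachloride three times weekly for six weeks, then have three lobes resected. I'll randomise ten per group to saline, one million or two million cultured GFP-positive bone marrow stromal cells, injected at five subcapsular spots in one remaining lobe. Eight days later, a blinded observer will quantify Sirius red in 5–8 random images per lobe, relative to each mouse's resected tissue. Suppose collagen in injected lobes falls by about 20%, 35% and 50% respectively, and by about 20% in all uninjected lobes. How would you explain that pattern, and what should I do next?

Sirius red reports the fraction of a section occupied by collagen, so it falls when collagen is removed or when other tissue expands around it. Stopping carbon tetrachloride allows scar regression, and regeneration after resection dilutes what remains. If the cells did nothing, you would expect about the same fall everywhere, which is what the 20% in saline-injected and uninjected lobes represents.

Could the injected cells simply dilute the signal? Going from 80% to 50% of baseline would require about 60% more tissue in the sampled fields. Two million cells occupy roughly 4–10 µL, a few percent at most of a regenerating lobe, and many will be gone by day eight. Deposits or inflammatory infiltrates could dominate a field at an injection spot, but are unlikely to shift random fields across the lobe that far. Stromal cells can also make collagen, which would tend to hide a benefit.

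Any cultured cells might instead recruit macrophages that digest scar as they clear the graft. Saline cannot exclude this, but clearance at five spots would have to remove over a third of the remaining collagen across the sampled lobe. A contribution near the deposits seems more likely than the whole effect. It would also still be real collagen loss, so it bears on the mechanism and on whether stromal cells are uniquely effective.

The likeliest explanation is a local, dose-dependent antifibrotic effect of the cells on top of a 20% background decline, with no detectable effect on other lobes. Relative to saline, the two doses leave about 19% and 38% less collagen. Next, confirm this with hydroxyproline per gram and per whole lobe, and map GFP against collagen, α-smooth muscle actin, macrophages and matrix metalloproteinase activity. Include dose-matched killed cells and an unrelated live cell type in that follow-up to establish how much is specific to living stromal cells.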